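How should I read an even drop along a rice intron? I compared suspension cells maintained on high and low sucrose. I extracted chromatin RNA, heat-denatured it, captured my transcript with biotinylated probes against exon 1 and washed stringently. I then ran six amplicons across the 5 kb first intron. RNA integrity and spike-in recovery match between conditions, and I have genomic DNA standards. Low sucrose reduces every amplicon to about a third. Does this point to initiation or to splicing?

It points to initiation, and the standard nascent RNA analysis applies.

The case to worry about is bulk chromatin RNA that still holds excised introns. When these decay slowly in the 5'-to-3' direction, they contribute most at the far end and can erase the slope that would reveal faster splicing. That calls for a matching total RNA series and a fit for retention. However, you selected denatured RNA through exon 1. An intron loses its covalent link to that exon in the first step of splicing, so lariats wash away. Spliced mRNA is captured but has no intron to amplify. Your signal therefore comes from unspliced transcripts, and you can proceed as follows.

1. Check the reactions without reverse transcriptase for DNA carryover. Convert Cq values to amounts with your standards, and normalize to cell input and spike-in recovery.

2. Plot the high-sucrose amounts along the intron. Expect a decline described by signal = initiation rate × (remaining intron length/elongation speed + mean wait for splicing). The clearer that decline, the better you can distinguish the rates.

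3. Divide low-sucrose by high-sucrose amounts at each position, keeping biological replicates separate, and estimate the slope with its uncertainty.

4. Compare it with the predictions. A shorter wait for splicing removes the same amount everywhere, which is a larger share at the 3' end, so the ratio falls along the intron. Faster elongation removes proportionally more at the 5' end, so the ratio climbs. Less initiation removes the same share throughout.

5. If the slope is tightly centred on zero, take the common ratio as the fold change in productive initiation, with an interval calculated across cultures.

For the pattern you describe, report about threefold lower productive initiation on low sucrose. State the usual assumptions that the cultures are at steady state and that few polymerases terminate inside the intron.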